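The program FTMap is meant to find pockets where drugs could bind, by counting clusters of simulated small molecules on a protein. A cutoff established for soluble proteins rejects many real pockets in membrane receptors, probably in part because other sites draw the limited probes away. Any threshold learned from one kind of success can erase another kind, leaving survivors that seem to vindicate it.

Fly genetics offers a place to apply this.

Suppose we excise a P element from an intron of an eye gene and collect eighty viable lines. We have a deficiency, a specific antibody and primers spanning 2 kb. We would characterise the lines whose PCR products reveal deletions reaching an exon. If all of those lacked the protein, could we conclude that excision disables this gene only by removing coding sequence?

We could not. An exon deletion is the admission ticket, just as a high probe count is for a pocket. Lines disabled in other ways would never be examined, so the pattern would be guaranteed and the mutants possibly undercounted. Ranking can rescue low-scoring pockets, but normal bands offer nothing to rank. We need a different measurement.

With another transposon, Minos, complete excision can leave the exons intact and the protein undetectable, possibly through loss of a little intronic regulatory DNA. The evidence is slight, and extending it to P elements is a suspicion to check.

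Stain all eighty lines with positive and null controls, and neither discard a line nor adopt it as a control on band size. A hidden allele should stain weakly and fail to complement the deficiency. Sequence any such line across the whole locus, including introns, and compare it with the parental chromosome.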